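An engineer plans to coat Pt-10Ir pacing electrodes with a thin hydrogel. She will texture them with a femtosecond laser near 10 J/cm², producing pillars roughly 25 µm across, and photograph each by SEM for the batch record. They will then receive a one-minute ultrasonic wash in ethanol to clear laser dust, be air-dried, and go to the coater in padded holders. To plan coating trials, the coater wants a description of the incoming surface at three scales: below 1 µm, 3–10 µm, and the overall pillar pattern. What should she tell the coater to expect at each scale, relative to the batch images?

The batch images are taken before the wash, so they describe the incoming surface only if sonication removes nothing but dust. That is a safe assumption for smooth, solid platinum-iridium. Ethanol will not corrode it, air drying should not collapse metal pillars this large, and padded holders should be harmless provided they keep off the textured area. What I need to consider is whether everything the laser leaves is firmly attached.

A fluence near 10 J/cm² is far above the ablation threshold. The pillars are largely parent metal left standing as valleys are cut, but ejected and molten material can build up on their tops and flanks. I would expect that to form nodules several microns across, some attached through narrow necks or porous, cracked interfaces. In an SEM image they could look like integral structure. Cavitation produces strong local jets and shear, and a protruding lump on a weak neck is vulnerable even within a minute.

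It is tempting to assume the finest features would suffer most. Loose nanoparticles will indeed wash off, but shallow ripples and roughness formed directly in the metal are broadly anchored and offer little leverage. The middle scale could therefore change more than either of the others.

She should tell the coater that below 1 µm, the attached texture should largely persist, with less loose deposit than pictured. At 3 to 10 µm, many of the photographed nodules may be missing, leaving plainer pillars, fracture scars and fewer undercuts for the hydrogel to grip. The overall pattern of roughly 25 µm pillars should remain intact. I am confident about the pillars and moderately confident about the two finer scales. She should reimage a few electrodes at the same locations after washing and send those images as the basis for the coating trials.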